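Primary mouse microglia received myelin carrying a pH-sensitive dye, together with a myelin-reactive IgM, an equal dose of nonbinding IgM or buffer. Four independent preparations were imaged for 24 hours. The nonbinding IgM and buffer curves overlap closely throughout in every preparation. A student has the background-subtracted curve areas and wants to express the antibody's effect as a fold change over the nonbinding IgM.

Let uptake in buffer be V. The test antibody multiplies it by a, giving T = aV, and the control multiplies it by b, giving C = bV. Therefore T/C = a/b.

When a control IgM suppresses basal uptake, b falls below 1 and this ratio overstates stimulation. Here the control tracks buffer, so b is approximately 1 and T/C estimates a directly.

The planned fold change is appropriate. Average log(T/C) across the four preparations, calculate its confidence interval and back-transform. Report the buffer comparisons alongside it.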